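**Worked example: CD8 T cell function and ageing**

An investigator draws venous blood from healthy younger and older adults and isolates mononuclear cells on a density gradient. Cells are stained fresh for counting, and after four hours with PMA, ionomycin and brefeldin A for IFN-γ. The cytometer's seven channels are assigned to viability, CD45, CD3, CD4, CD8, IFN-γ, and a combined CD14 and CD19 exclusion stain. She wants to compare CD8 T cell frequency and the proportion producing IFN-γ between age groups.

An exclusion channel is safe when the cells of interest lack its markers. CD14 can fail that test in human liver, liver tumours and ascites, where some CD8 T cells apparently acquire it from myeloid cells. Those cells are strong cytokine producers, so dumping them lowers counts and responses by a donor-dependent amount. Estimates of their abundance vary between laboratories, and anyone using those materials should stain CD14 separately and measure the fraction locally.

These samples are healthy blood, where very few CD8 T cells carry CD14. The combined dump is appropriate, and the investigator can proceed with her panel.

1. Prepare a stimulated and an unstimulated well for each donor, both containing brefeldin A. Keep the time from collection to processing similar between groups.
2. Apply the viability dye, block Fc receptors and stain surface markers. Fix and permeabilise the cultured cells, then stain for IFN-γ.
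3. Acquire single-stained compensation controls, and run younger and older donors together in each batch.
4. Gate lymphocytes by forward and side scatter, then select strict singlets and live CD45-positive cells.
5. Exclude events positive in the CD14 and CD19 channel.
6. Select CD3-positive, CD8-positive, CD4-negative cells. Check that the gates accommodate any fall in surface staining after stimulation.
7. Calculate frequency from the fresh aliquot, dividing the CD8 T cell count by a stated denominator, such as all live CD3-positive cells.
8. Calculate the IFN-γ-positive percentage of CD8 T cells in both wells. Report each value and the stimulated minus unstimulated difference.
9. Compare the age groups with each donor as one observation, giving the difference and its confidence interval.

There is no need to surrender another marker to free a channel for CD14, or to correct the results for excluded T cells. The panel would need reconsidering if the project later extended to tissue.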